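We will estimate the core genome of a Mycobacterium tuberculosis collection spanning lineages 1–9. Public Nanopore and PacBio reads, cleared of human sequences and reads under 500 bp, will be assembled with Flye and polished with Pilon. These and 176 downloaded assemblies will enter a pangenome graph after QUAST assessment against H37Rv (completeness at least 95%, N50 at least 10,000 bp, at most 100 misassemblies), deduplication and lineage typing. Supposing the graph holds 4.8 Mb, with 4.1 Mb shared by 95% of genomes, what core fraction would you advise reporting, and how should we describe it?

QUAST counts misassemblies as disagreements with H37Rv, so real insertions, deletions and rearrangements larger than about 1 kb can be scored as errors. If that pushed divergent strains over the limit, the graph would lose accessory sequence and the core fraction would be inflated.

For this to change the answer, sound genomes would have to exceed 100 breakpoints regularly and carry substantial sequence absent from all the retained ones. M. tuberculosis makes that unlikely. It is highly clonal, has largely conserved gene order and acquires essentially no DNA horizontally. IS6110 insertions, regions of difference and PE/PPE variation should typically produce some tens of flagged breakpoints, which the threshold accommodates. An occasional IS6110-rich isolate might exceed it, but would mostly contribute further copies of a known 1.4 kb element. As a rough measure of sensitivity, even another 100 kb of accessory sequence would only move the fraction from 85% to 84%. The filter is therefore reasonable for this estimate.

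Report a core fraction of about 85% (4.1 of 4.8 Mb), with the remaining 0.7 Mb, or 15%, as accessory. Call it a soft core, since it is defined by presence in at least 95% of genomes, and specify that it is measured in graph sequence length. The denominator is the whole pangenome; the same core makes up about 93% of a typical 4.4 Mb genome. Give the number of genomes per lineage and the quality thresholds in the methods.

Suitable wording would be: “Across quality-filtered genomes from lineages 1–9, the pangenome graph contained 4.8 Mb, of which 4.1 Mb (85%) was present in at least 95% of genomes, consistent with a highly conserved species with a small accessory genome.”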